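A psychologist would naturally assume that people who choose the worse of two options more often are exploring more. Yet when the payoffs have just been switched, the worse option is the one they used to prefer. A group that is merely more habitual earns the higher score.

A genome biologist might equally assume that more DNA captured with a protein means more protein bound there. But some sites supply extra DNA from the outset, probably through easier fragmentation and recovery, creating false peaks. The mechanisms are unrelated, but in both cases there is a second route to a high score.

**Exercise**

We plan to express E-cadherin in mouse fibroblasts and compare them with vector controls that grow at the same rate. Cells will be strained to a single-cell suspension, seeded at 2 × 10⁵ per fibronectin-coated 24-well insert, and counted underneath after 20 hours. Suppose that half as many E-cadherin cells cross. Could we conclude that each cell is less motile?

**Solution**

Ask whether either group has another route to a high count, since that would earn it undeserved credit for movement. The controls do, because they are less adhesive. Their freedom to separate could raise the count as habit raises exploration scores, or as easy recovery raises DNA reads. This many cells will cover the membrane, and straining doesn't prevent reaggregation. E-cadherin cells might restrain one another on top while being just as fast alone, or faster. The conclusion would be premature.

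With the adhesion molecule L1CAM in prostate cancer cells, a long, crowded assay can reverse the apparent effect on motility, probably through such clustering. In fibroblasts this remains a suspicion, and reanalysing the counts cannot settle it. Seed 2 × 10⁴ cells per insert alongside the dense condition. Try 4, 8 and 16 hours, staying below the doubling time, and inspect before swabbing. Compare densities at the earliest countable time when both sparse lines are mostly single. A deficit caused by crowding should shrink or reverse in the sparse inserts, whereas a true loss of individual motility should persist.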